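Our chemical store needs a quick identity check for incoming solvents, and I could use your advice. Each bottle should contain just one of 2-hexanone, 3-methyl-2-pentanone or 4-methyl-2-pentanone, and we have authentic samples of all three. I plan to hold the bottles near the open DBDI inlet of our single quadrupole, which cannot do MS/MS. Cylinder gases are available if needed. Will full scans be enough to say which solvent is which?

In room air, expect all three to give mainly m/z 101. Instead, close the inlet and deliver each vapour in nitrogen, with synthetic air carrier below 5 ppmv water, in positive mode at 1.8 kV. These isomers then fragment into distinct spectra, at the cost of total signal and the molecular ion. Your instrument could behave differently, so first check that 2-hexanone's 101 gives way to 45 and 55, and look for leftover moisture if it persists. The approach is unproven for blends. Record your own three dry references and match each bottle individually.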